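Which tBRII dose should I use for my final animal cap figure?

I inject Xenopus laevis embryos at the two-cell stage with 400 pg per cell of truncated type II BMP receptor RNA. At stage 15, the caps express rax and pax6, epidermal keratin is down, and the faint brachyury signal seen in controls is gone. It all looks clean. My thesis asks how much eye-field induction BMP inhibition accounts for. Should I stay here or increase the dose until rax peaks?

You probably need less RNA, and phospho-Smad2 should set the limit. tBRII can eliminate most Activin/Nodal–Smad2 activity while leaving around half of BMP activity. Caps form retina more readily with both pathways blocked, so chasing peak rax could inflate what you attribute to BMP. Your vanishing brachyury already hints at Smad2 inhibition.

1. Run 0, 30, 60, 125, 250 and 500 pg per cell, preferably in three clutches.

2. Make sure you can see phospho-Smad2, which is faint in caps. Use phosphatase inhibitors and 20–75 µg of protein per lane. Failing that, add about 50 pg of Smad2 RNA per cell across a parallel series, control included. Verify that this alone causes neither elongation nor eye-field expression.

3. Treat some caps with 100 µM SB431542 as your Smad2 inhibition control. Avoid 200 µM, which also lowers phospho-Smad1/5/8.

4. Blot stage 15 caps for phospho-Smad1/5/8, phospho-Smad2, their totals and a loading control. Remaining activity equals (phospho/loading in treated caps) ÷ (phospho/loading in matched controls). Totals should stay flat.

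5. Repeat your transcript assays. You want keratin to drop without losing brachyury.

6. Among doses where phospho-Smad2 stays within control variation, pick the best BMP inhibitor dose, accepting partial blockade. A selective tBRII dose has not been established, so you may have to switch reagents or write "dual inhibition."

7. Check both pathways again using 10–20 µM dorsomorphin. It can affect Smad2 at 30 µM and kills cells at 40 µM.

8. Build the figure from control, BMP inhibitor, SB431542 and both. If SB431542 adds nothing, see whether Smad2 was already suppressed.

The evidence is thin and differs between labs, so verify these doses yourself. It also comes mainly from grafts, and transcripts may behave differently. Finally, ongoing dual blockade can repress eye-field genes in adherent human embryonic stem cells, so anyone making retina in another system should test with and without Activin/Nodal inhibition.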